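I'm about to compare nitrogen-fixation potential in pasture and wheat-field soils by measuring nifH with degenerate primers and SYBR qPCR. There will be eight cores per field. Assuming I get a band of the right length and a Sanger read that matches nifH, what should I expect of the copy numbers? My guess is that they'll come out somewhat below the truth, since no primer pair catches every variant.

They could be low, about right or high. Missed variants lower a count, while any off-target product binds dye and can raise it. With pooled primers for assA in fuel-contaminated groundwater, a good band and read can conceal a mixture in which most clusters, after reamplification, can't be confirmed as target. For your soil assay, that is a risk to test before discounting anything.

Take the original qPCR product from a high-count core and a background core, and clone it without amplifying again. Sequence roughly 20 clones apiece. Compare both the DNA and its translation with a general database, reading the annotations, then work out the fractions that are nifH, plainly something else or unmatched. Count every clone, because a tally of distinct sequence types gives rare by-products too much weight.

Many unrelated clones would mean probable inflation, so you would try redesigned primers and recheck their specificity and coverage. Describe your values as apparent copies that may be too high, without calling them underestimates. Once most clones prove to be nifH and the gel shows no extra bands, keep the counts and compare the fields.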